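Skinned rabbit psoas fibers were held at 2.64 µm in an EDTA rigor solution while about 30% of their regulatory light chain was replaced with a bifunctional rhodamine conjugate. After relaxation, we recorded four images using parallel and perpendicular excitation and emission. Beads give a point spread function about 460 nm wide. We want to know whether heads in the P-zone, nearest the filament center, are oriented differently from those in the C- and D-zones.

Begin with delivery. Thin filaments 1.1 µm long end 1.32 − 1.1 = 0.22 µm from the M-line. Incoming protein apparently reaches this uncrowded region more easily, outweighing any strain-assisted release from attached heads. Label density ρ should therefore peak in the P-zone.

Each probe's light is then spread by the point spread function, h. Writing convolution as ⊗, total intensity is

I = h ⊗ ρ.

A bright center thus requires no conformational difference. Fit I with three zonal densities, starting nonspecific binding at 10%. Laboratories disagree about the bias, so check that this beats a blurred uniform model.

The four polarized images yield P2 = (3⟨cos²θ⟩ − 1)/2 for probe angle θ to the filament axis. Each zone contributes in proportion to its label, giving an orientation signal h ⊗ (ρ·P2). Dividing by intensity gives

observed P2 = [h ⊗ (ρ·P2)] / [h ⊗ ρ].

Fit this for the three zonal P2 values. If they are equal, density cancels exactly, so uneven uptake alone cannot create an orientation gradient. Otherwise its influence should be small, which you can confirm by refitting with constant ρ.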